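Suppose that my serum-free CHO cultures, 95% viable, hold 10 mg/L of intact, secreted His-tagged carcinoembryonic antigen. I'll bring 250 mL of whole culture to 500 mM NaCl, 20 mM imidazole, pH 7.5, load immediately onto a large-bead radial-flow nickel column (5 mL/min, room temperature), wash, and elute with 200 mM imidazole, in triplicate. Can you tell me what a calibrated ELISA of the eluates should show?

The feed contains 250 mL × 10 mg/L, or 2.5 mg of CEA, and takes about 50 minutes to load. Nickel resins typically hold milligrams to tens of milligrams per millilitre, so even a bed of a few millilitres should have capacity to spare. An accessible His tag normally binds in 20 mM imidazole and releases at 200 mM.

Bringing NaCl to 500 mM raises osmolality from roughly 300 to 1,000 mOsm/kg, which could damage cells and release proteases and DNA. However, hypertonic medium shrinks cells within seconds to minutes, whereas death with substantial membrane breakdown generally takes hours. Loading finishes in under an hour, and shrunken cells pass readily between large beads. Even if an extra 5% lysed at an assumed ten million cells per millilitre, they would release only roughly 1 mg of DNA into 250 mL, too little to thicken the feed appreciably. Heavily glycosylated CEA is also fairly protease resistant, so major loss by this route is unlikely.

The tighter comparison is between binding and flow. A 5 mL bed, for example, gives about a minute of contact, while a roughly 180 kDa glycoprotein needs tens of minutes to diffuse to the centre of a large bead. At this light load the outer shell provides enough sites, so substantial capture is still expected, although some CEA will pass through before reaching a bead surface.

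The ELISA should therefore show clear, reproducible recovery of CEA in all three eluates, probably more than half of the input. A rough expectation is 1.5–2 mg per run against a ceiling of 2.5 mg, or 150–200 mg/L in a 10 mL pool, with the exact yield depending on bed size. Most of the remainder should appear in the flow-through and wash. The dilution needed to reach the ELISA range, typically a thousandfold or more, will make the salt and imidazole negligible.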